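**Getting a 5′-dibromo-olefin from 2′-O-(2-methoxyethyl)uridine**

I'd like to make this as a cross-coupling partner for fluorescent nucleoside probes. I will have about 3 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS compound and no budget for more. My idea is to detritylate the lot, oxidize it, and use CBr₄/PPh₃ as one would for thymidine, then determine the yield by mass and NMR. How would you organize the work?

Two close relatives of your compound, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, give extremely low yields in this chemistry when the base is unprotected. They produce a highly polar compound that heat and extra time do not convert. A route using N3-benzoyl protection gives about 50–55% from both over oxidation and olefination. Neither the failure nor the remedy necessarily carries over to your sugar, so run a paired pilot first.

Keep most of your stock tritylated, because the benzoyl should go on before the 5′-hydroxyl is freed. Withdraw enough to make about 0.1 mmol of each of two alcohols.

1. Benzoylate one portion with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Leave the other as the N3-H compound.
2. Detritylate each for one hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3.1 equivalents), and isolate the alcohols.
3. Oxidize them side by side with IBX (2.5–2.6 equivalents) in acetonitrile for two hours at 85 °C, behind a shield.
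4. Cool, filter, and co-evaporate with anhydrous acetonitrile. Check each crude aldehyde by NMR or LC-MS.
5. For each, premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane for 30 minutes at 0 °C. Add the aldehyde dropwise at 0 °C and stir for two hours at room temperature.
6. Check both crude mixtures again by NMR or LC-MS.

Use the same reagent bottles and solvents for both, so that the benzoyl is the only difference. If only the benzoyl compound gives the olefin, protect the rest of your stock. If both work, skip protection and save the steps. If both fail, examine the oxidation, moisture, reagents and the substrate itself, using the aldehyde checks to locate the trouble. Commit the remaining material once one version has worked, and keep its conditions the same.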